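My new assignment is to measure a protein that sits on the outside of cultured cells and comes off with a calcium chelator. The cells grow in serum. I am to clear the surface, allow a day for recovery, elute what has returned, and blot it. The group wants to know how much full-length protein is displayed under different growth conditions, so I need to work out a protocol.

The protein will spend a day exposed to cells and serum, and it could be cut before I collect it. My instinct on seeing a short band would be to try inhibitors one by one and cross off those that fail. Annexin A2 on HUV-EC-C cells shows why that is unsafe. Two activities there give fragments of almost the same size, and after stripping, neither chymostatin nor a plasmin inhibitor removes the band. Together, at 30 µM chymostatin and 0.66 µM α2-antiplasmin for 24 hours in 2% serum, they keep the surface protein almost wholly at 36 kDa. I cannot assume my protein and cells will follow suit.

First I will see whether I have a problem. For stripping and elution I can use 10 mM EGTA in calcium- and magnesium-free Hank's solution, for 20 minutes at 4°C. I will make lysate right after eluting and run it in the next lane as my size reference. For annexin A2 a C-terminal antibody sees both forms, and I want an equivalent for my target. Even a matching band could conceal a tiny cut at one end.

If a shorter form shows up, I need four cultures for 24 hours: untreated, chymostatin only, α2-antiplasmin only, and both. The last matters most, since it can expose a contribution that the single treatments obscure. I will look at where each band runs and how sharp it is, as well as how dark it is.

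I must also blot the medium. On stripped HUV-EC-C cells, the pair increases annexin A2 release and one released fragment, so a clean surface lane tells only part of the story. If a treatment leaves fragments in my eluate, or changes release enough to muddle the comparison of growth conditions, I will drop it. Of those remaining, I will use the one with the fewest additives.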